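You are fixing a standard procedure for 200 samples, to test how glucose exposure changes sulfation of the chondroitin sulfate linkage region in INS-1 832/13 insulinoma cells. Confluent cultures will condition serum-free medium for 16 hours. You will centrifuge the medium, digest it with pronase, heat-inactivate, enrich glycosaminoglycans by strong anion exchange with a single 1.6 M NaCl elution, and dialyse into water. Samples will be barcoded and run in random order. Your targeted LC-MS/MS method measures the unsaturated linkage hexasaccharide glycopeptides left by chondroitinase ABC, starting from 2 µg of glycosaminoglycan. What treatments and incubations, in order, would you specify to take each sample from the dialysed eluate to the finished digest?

Start with what is actually in the dialysis bag. Pronase has left each chondroitin chain attached to a short peptide, and anion exchange has selected for negative charge. That also collects heparan sulfate, some hyaluronan, and DNA and RNA from cells that died during sixteen hours without serum. Centrifugation does not remove dissolved nucleic acids, a single high-salt elution releases them with your chains, and dialysis retains them.

This could matter because nucleic acids can distort dye-based glycosaminoglycan measurements, hinder the lyase as competing polyanions, and interfere with LC-MS. Glucose may change cell survival, so the contamination could follow your treatment. Random run order cannot correct that. We do not know its size, but a nuclease step is cheap, provided its fragments are removed afterwards.

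The timing of that removal matters. While the linkage region is attached to a long chain, a 3 kDa filter should retain it and pass short nucleotides. After chondroitinase, the glycopeptide is small enough to pass through too, so keeping only the retentate would then discard your analyte.

Heparan sulfate does not yield your targeted chondroitinase products, and hyaluronan yields sugars without peptide, so neither warrants another enzyme. Chondroitinase ABC leaves the required hexasaccharide, and mild conditions preserve its sulfates.

Incubate with Benzonase (50 U/mL) in 50 mM Tris, pH 8, 2 mM MgCl₂ for two hours at 37 °C. Wash three times with water on 3 kDa filters and quantify retained glycosaminoglycan. Digest 2 µg with 50 mU chondroitinase ABC in 50 mM ammonium acetate, pH 8, overnight at 37 °C. Heat-inactivate and keep the whole digest. Nucleic acid interference is unproven here, but likely enough to justify treating every sample.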